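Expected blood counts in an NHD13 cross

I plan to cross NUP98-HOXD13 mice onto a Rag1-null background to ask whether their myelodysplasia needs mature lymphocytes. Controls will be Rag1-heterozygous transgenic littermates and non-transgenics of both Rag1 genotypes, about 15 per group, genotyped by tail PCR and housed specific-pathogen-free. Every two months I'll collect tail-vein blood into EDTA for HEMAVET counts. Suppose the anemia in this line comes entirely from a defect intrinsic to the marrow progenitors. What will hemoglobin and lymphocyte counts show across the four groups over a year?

Rag1 is needed to assemble antigen receptors, so null mice lack mature B and T cells, while heterozygotes are essentially normal. Red cell production does not require Rag1. If the anemia is entirely intrinsic to the progenitors, removing lymphocytes leaves its cause in place.

Lymphocyte counts will reflect both genotypes. Rag1 loss lowers them from the first bleed, though not to zero, because the HEMAVET classifies cells by physical properties and will still count NK cells. NHD13 itself impairs lymphoid development, so transgenic heterozygotes should also become lymphopenic.

Could infection in the immunodeficient mice lower hemoglobin and blur the comparison? That would take substantial chronic illness, which is unlikely in specific-pathogen-free housing and would also show in your non-transgenic nulls. Late in the year, some transgenics will develop leukemia, as is usual for this line, so expect fewer animals and occasional high white counts.

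Hemoglobin should therefore stay normal, roughly 14 to 15 g/dL, in both non-transgenic groups. It should fall similarly in both transgenic groups, typically with macrocytic anemia evident by about four to seven months and worsening thereafter. Lymphocytes should be highest in non-transgenic heterozygotes, reduced in transgenic heterozygotes, and very low in both null groups. The Rag1-null transgenics will become about as anemic as their lymphocyte-bearing transgenic littermates, with no rescue.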